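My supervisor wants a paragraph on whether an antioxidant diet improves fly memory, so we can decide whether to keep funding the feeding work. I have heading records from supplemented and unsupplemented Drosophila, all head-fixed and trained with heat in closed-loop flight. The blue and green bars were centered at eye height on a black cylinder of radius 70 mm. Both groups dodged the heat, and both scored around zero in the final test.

Writing "the diet has no benefit" would treat a possibly insensitive assay as a negative result. Even the normally fed flies show no memory, and eye-level bars on black can cause exactly that. Dodging heat does not validate the layout, and showing that the flies discriminate the colors would not either.

I will ask for a rerun with the bars centered 20° above the eye's equator. Using height = 70 mm × tan(elevation), edges at +10° and +30° belong 12.3 and 40.4 mm above the eye. I will level each head under a scaled eyepiece with the clamp in its rig orientation, because any upward pitch lowers the frontal image by about the same angle.

Our stock may have a different optimum. I will try separate unsupplemented flies at 10° intervals from −20° to +30°, compare heat-off values of (safe time − punished time)/total time by Kruskal-Wallis test, and confirm the winner in new animals. Then I can compare diets. For now, my paragraph will say that the question remains open.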